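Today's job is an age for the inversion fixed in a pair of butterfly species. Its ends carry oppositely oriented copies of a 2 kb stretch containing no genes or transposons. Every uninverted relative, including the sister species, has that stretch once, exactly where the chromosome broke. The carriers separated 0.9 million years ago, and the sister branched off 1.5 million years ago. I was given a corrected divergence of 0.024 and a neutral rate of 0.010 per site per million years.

The standard calculation equates the copies' age with the inversion's, and its weakness is that the copies sometimes come first. An inversion can split an old tandem gene pair and flip one member, so that the clock includes all the years they spent side by side. One copy in a distant outgroup would not reassure me about that.

Here, though, even the sister species has a single copy, right at the break, and the repeated material is just a piece of intergenic DNA. There is no older gene pair to have been split. This is the structure I expect when staggered breaks are filled in during inversion, so I can use the clock as usual.

I divide the divergence by twice the per-lineage rate, which gives 0.024/0.020 = 1.2 million years. About fifty differences underlie that figure, so the 95% sampling margin is roughly 0.35 million years, with rate uncertainty on top. The estimate agrees with the species splits at 0.9 and 1.5 million years. I am entering about 1.2 million years as the inversion's age.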